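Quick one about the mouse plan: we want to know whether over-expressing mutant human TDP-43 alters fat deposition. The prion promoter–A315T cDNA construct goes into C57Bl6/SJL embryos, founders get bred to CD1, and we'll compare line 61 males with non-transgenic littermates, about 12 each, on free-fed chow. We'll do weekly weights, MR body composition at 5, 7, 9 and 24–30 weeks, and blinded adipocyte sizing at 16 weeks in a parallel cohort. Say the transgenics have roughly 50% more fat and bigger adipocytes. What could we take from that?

The mixed C57Bl6/SJL and CD1 background carries considerable variation in adiposity, but littermates share mothers and inherit unlinked alleles independently of the transgene. Those influences should largely cancel and are unlikely to produce a consistent 50% excess across litters.

The insertion site and its flanking DNA do not cancel, because they travel with the transgene. To explain the result, a disrupted gene or linked allele would need a large effect on fat in a single copy. That is possible but less likely than an effect of the expressed protein, and a second line would settle it.

Transgenics might also move less as motor problems develop, or eat differently. Either would be a route by which the transgene alters fat deposition. The measurements at 5 to 9 weeks help here, since fat gain preceding weakness would argue against simple immobility.

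The result would show that line 61 males deposit more fat on chow, with adipocyte enlargement contributing, and the likeliest cause is over-expression of A315T TDP-43. It would not establish a direct action in adipose tissue, or that the mutation matters beyond excess TDP-43 itself, which would require an expression-matched wild-type human TDP-43 line.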